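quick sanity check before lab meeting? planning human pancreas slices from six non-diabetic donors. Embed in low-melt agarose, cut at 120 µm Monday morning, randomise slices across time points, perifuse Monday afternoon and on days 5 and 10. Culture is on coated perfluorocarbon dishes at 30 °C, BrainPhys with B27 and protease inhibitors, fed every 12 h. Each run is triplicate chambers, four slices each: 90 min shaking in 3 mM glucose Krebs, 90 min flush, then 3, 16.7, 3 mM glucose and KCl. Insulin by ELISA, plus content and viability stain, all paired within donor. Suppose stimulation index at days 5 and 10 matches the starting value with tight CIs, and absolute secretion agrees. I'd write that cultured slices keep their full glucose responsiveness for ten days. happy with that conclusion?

The ELISA measures insulin that reaches the collection tube intact, whether secreted or leaked from damaged cells. Leakage alone is unlikely to imitate a preserved response, because it would not rise at 16.7 mM glucose and fall again at 3 mM. A steady stimulation index could conceal basal and stimulated output shrinking together, but agreement in absolute secretion answers that. Content, viability and KCl also help expose beta cell loss.

The harder question is whether Monday afternoon represents full responsiveness. Those slices are only hours past organ handling, embedding and cutting. Three hours of shaking and flushing should clear most spilled insulin, but may not restore the metabolism of stressed islets. Freshly cut acinar tissue also releases proteases, and inhibitors are specified only for culture. Continuous flow limits digestion in the chamber, although some insulin could still be lost in the collected fractions. Both effects would tend to lower the starting measurement, while later slices have had days to recover.

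Slices that were actually deteriorating could therefore give the proposed result. As a purely illustrative example, tissue might respond at 60 percent of capacity on Monday, recover completely by Wednesday, and settle back near 60 percent by day 5. Index and absolute secretion could both match, with tight intervals. Agreement between days 5 and 10 does support a stable plateau, but cannot show whether that plateau lies below the recovered level, because nothing is measured in between.

The risk of a depressed baseline is credible enough to make "full" unsafe, although its size is uncertain. One addition is warranted: perifuse slices from each donor after roughly 24 to 48 hours of recovery, and compare the later runs with that reference too. If they still match, maintained responsiveness can be claimed with good confidence. Until then, the supportable reading is that responses at days 5 and 10 were comparable to those of slices tested on the day of cutting.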